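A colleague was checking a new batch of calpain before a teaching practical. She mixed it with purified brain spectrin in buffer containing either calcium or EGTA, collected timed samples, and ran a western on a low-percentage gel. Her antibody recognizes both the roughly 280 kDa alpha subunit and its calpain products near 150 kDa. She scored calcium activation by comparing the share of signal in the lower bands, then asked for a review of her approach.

Her scoring is appropriate. A western becomes unreliable when cleavage removes so little from a protein's end that the product stays within the parent band. In that case, one should tag the affected end with a fluorophore and look for the freed peptide. These spectrin products are only about half the size of their parent, and her antibody detects them, so cleavage produces an unmistakable shift.

She can keep the assay. Provided the bands are unsaturated, a product fraction that grows with calcium and stays at baseline in EGTA demonstrates activation.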